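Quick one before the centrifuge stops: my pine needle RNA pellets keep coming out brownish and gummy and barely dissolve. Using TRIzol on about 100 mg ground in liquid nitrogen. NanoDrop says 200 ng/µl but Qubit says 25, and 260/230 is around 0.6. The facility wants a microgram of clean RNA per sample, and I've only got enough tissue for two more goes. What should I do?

Switch from TRIzol to CTAB with lithium chloride precipitation. The brown is almost certainly oxidised phenolics and the gum is polysaccharide, both of which TRIzol handles poorly. Trust the Qubit, as contaminants inflate the NanoDrop reading.

Use 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8 and 25 mM EDTA, adding 2% beta-mercaptoethanol fresh in the hood. Tip 100 mg of still frozen powder into 1 ml at 65°C, vortex immediately and incubate for 10 minutes. Extract twice with chloroform:isoamyl alcohol (24:1), add a quarter volume of 10 M LiCl to the aqueous phase and leave overnight at 4°C. Spin cold at 12,000 g or more for 30 minutes, wash with 70% ethanol and dissolve in 30 µl water. Finish with DNase and a column cleanup.

If you prefer a kit, Sigma's Spectrum Plant Total RNA kit works well on conifers. Either way, practise on needles from any nearby pine before risking your samples.

Aim for at least 1 µg by Qubit, 260/230 above 1.8 and an intact Bioanalyzer trace. Keep today's pellets too, since a column cleanup may rescue some RNA. If you still fall short, ask about a low-input library, as many need only 100 ng.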